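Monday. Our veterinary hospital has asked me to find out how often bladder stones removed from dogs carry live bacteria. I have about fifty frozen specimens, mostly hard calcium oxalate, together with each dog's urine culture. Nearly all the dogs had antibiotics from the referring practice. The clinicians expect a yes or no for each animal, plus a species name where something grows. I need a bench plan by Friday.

The answer may depend mostly on how finely I break the stones. Treated dogs could have few surviving bacteria, and a plate receives just 1% of a 1 mL suspension. If a quick turn of the pestle leaves most cells in chunks, I will write "no" for an animal whose stone is colonized. For human kidney stones, a short bead-beating run appears to free more organisms than it destroys, so that is my starting choice.

First, I'll weigh each fragment into a reinforced tube with metal beads and 1 mL of sterile 30% glycerol in phosphate-buffered saline. A tube without stone will accompany each batch.

Second, I'll beat once for 15 seconds at about 8,000 rpm. Machines vary, so I'll use spare pieces beforehand to find the shortest run that makes a slurry.

Third, I'll spread 10 µL on blood agar and 10 µL on MacConkey agar, then incubate for 48–72 hours at 37°C in 5% carbon dioxide.

Fourth, I'll multiply each plate's colonies by 100 to get CFU/mL and identify everything, however scanty. A species also found in that dog's urine is more believable. An unmatched environmental organism, particularly one on the blank, suggests contamination.

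I can't assume the advantage carries over to dogs, and the human evidence is itself slim. For stones large enough to divide, I'll randomly assign equal masses to beating and grinding in equal volumes. With b positive only after beating and c only after grinding, the gain across n stones is (b − c)/n. I'll apply the exact McNemar test and check whether any leftover weight differences explain the disagreements.

My report will say "no growth at a detection limit of 100 CFU/mL" for negatives, and will note that these conditions miss anaerobes and some fastidious species.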